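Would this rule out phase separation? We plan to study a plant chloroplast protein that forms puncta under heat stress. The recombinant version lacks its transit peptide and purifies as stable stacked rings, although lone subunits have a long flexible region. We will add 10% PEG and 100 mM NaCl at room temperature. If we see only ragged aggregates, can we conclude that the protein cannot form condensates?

No. You would be judging a protein by the single assembled form that purification happens to deliver. Packing subunits together can immobilise their flexible stretches, probably hiding the contacts that make a liquid phase, while the packed particles aggregate when crowded. Cells may supply free subunits through chaperones. Your rings could thus give a negative result for a protein that is able to condense, though for this protein that is only a suspicion.

Test it by opening the rings before adding PEG and salt. Find the least urea that removes the large particles in light scattering while circular dichroism still shows a folded core. For one bacterial ring-forming protein this is about 3 M, but measure your own, and drop the approach if unfolding comes first. Premix with urea, maintain the chosen concentration in the final sample, and image. Also test a ring-defective mutant with no urea. Round droplets in both would support a capacity to condense once disassembled, although the nature of the chloroplast puncta would remain open.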